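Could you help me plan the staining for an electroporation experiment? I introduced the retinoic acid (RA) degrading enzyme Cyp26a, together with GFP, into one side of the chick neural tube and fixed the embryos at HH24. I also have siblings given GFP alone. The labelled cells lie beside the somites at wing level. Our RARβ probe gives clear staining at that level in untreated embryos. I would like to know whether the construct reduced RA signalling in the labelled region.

A hasty verdict would reject RARβ because these are HH24 chick embryos, and would cost you a suitable readout. RARβ does underreport RA activity at this age in the tailbud. There you would use Crabp2, which has different response elements, and confirm that it falls when signalling is blocked locally. Your cells, however, lie in trunk neural tube flanked by somites, where RARβ reports well. Go ahead with your probe.

1. Select stage-matched embryos with comparable GFP coverage. Photograph the fluorescence and record its position by somite before hybridisation, which usually destroys it.
2. Cut transverse sections through the labelled region of both groups, collecting alternate sections on separate slides.
3. Hybridise one series with antisense RARβ, including a few spare sections with a sense probe to judge background. Process both groups together and stop colour development at the same time, before the control sides saturate.
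4. Stain the alternate series with an anti-GFP antibody and a nuclear dye. This locates the electroporated cells and shows whether the tissue is intact.
5. With the slides coded, compare each GFP-positive region with the same dorsoventral position on the opposite side. Score it as weaker, similar or stronger across several sections, and assign one overall score per embryo.
6. Decode the slides and compare the groups. Embryos given GFP alone should be roughly symmetrical. If they also lose staining, investigate electroporation damage first. Compare the unelectroporated sides between groups too, since a local sink can deplete RA in neighbouring cells.

A consistent loss of RARβ in healthy Cyp26a-expressing tissue, absent with GFP alone, supports reduced RA signalling. If the staining is unchanged, check expression of the enzyme and the proportion of cells that received it. Describe any change qualitatively, because stain intensity does not measure RA concentration, and confine the conclusion to the region you sectioned.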